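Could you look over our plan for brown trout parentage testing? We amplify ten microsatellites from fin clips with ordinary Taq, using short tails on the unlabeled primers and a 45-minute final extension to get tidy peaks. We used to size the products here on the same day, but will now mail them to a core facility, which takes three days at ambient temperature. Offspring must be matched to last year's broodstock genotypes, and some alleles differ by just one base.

Stop the polymerase before anything goes in the mail. During three warm days, Taq can extend already A-tailed fragments by one more untemplated base. Some alleles could shift completely, look like their neighbors and exclude true parents. Cold packs are not enough, as the addition continues at 4°C.

1. Add EDTA to about 3 mM immediately after cycling, making sure that this covers your magnesium concentration. Alternatively, add three volumes of formamide, or freeze at −20°C and ship frozen.
2. Arrange an immediate local run of a few broodstock reactions, then mail treated and untreated portions of them. This behavior is known from limited human STR work, so your panel needs its own check.
3. Taking the fresh allele as N, calculate H(N+1)/[H(N) + H(N+1)] from peak heights at each locus. An increase in untreated portions alone implicates the enzyme.
4. For affected markers, try untailed primers, and reduce Taq and extension time as far as you can without N−1 appearing. Removing tails changes fragment sizes, so recalibrate against the broodstock.
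5. Reamplify any samples that have already shifted.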